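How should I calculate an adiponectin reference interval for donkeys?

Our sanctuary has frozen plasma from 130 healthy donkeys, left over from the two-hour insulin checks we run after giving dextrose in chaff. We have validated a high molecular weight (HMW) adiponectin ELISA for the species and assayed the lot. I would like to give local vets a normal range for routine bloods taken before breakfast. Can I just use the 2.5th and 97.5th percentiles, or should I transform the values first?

Leftovers from a two-hour insulin check come from animals still responding to a large sugar meal. In horses and ponies, that meal typically lifts HMW adiponectin by something like a fifth to a half, although total adiponectin hardly moves. If donkeys respond similarly, your limits will be too high for unfed patients, and healthy animals could be flagged as low. Transforming the values would not solve that.

The evidence comes from horses and ponies, so check it in your donkeys as part of the work.

1. Look for stored plasma drawn before the dextrose, after at least three hours without hay or concentrates.

2. If none remains, collect it at your next screening. Withhold feed for that period, bleed immediately before offering the bucket, and bleed again at two hours. Use two needle sticks or a catheter.

3. Assay both tubes from a mixed group of jennies and geldings, keeping each pair on one plate.

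4. Subtract each donkey's pre-meal result from its two-hour result on the same day. Run a Wilcoxon signed-rank test on the differences, and examine their size and spread. A nonsignificant result from a handful of animals does not show that the tubes are interchangeable.

5. Take your percentiles from resting samples for the whole reference group, with confidence intervals for both limits.

6. Print the feeding conditions beside the interval so that vets can match them.

Please don't divide your existing limits by an average increase. Some horses and ponies show no rise at all, while mares and lighter animals tend to show more, so the shape of the distribution may change too. Nor should you simply bleed later on the test day, because the duration of the rise is unknown. Until you have resting plasma, label your results as post-dextrose values and do not issue them as a routine range.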